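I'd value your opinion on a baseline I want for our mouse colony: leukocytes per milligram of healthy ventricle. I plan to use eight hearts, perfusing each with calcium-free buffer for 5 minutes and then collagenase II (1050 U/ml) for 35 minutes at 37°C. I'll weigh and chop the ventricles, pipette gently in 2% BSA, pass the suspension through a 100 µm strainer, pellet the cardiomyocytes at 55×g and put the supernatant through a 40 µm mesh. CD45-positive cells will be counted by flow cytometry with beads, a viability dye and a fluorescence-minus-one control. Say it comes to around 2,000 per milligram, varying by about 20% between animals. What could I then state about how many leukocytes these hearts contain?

You could state that healthy ventricle in your colony yields about 2,000 viable leukocytes per milligram, or roughly 200,000 for 100 mg of ventricle, and treat that as a reasonable, somewhat conservative estimate of what the tissue contains.

I say conservative because beads only count what reaches the tube. Could you be losing so many cells, particularly in the myocyte pellet, that the true number is several times higher? Most of the leukocytes would have to sediment or stay trapped in tissue. A cardiomyocyte has something like fifty to a hundred times the volume of a leukocyte and settles far faster. At 55×g, I'd estimate that a free leukocyte falls less than a centimetre per minute, so a spin of a minute or two in a well-filled tube removes only a minority. Trapping should also be limited, since 35 minutes of collagenase delivered through the coronaries leaves little intact tissue. The BSA reduces sticking, and single leukocytes pass easily through both meshes. I'd therefore expect modest losses that leave the scale of your answer intact.

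The perfusion also flushes out blood, so the count reflects tissue-associated cells. Taking your 20% as a standard deviation, eight hearts give a standard error of about 140 and a 95% confidence interval of roughly 1,700 to 2,300 recovered cells per milligram. Report that alongside the isolation method, and you have a sound baseline for the colony.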